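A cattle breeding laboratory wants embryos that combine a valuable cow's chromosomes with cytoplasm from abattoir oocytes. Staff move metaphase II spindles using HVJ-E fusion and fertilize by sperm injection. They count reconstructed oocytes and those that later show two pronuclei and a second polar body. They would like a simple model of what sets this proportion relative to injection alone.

Let C be normal fertilization with injection alone. Aspiration and fusion may activate a fraction A of oocytes, which resume meiosis during any rest before injection. Suppose these fail, and a fraction D of the remainder die because freshly fused membranes tolerate injection poorly. Ignoring other losses, normal zygotes per reconstruction are:

F = C × (1 − A) × (1 − D).

If A were one fifth, even harmless injection would yield only four fifths of C. Longer rest cannot restore those oocytes.

Both loss terms require reconstruction to precede injection. Reversing the order therefore brings F toward C, provided the exchange finishes before sperm-driven activation advances.

It follows that staff should inject the intact recipient, immediately apply cytochalasin B, replace the spindle, fuse promptly, and wash. Mouse starting values are 2.5 µM cytochalasin for 5–10 minutes, 40–60 seconds of HVJ-E on half the karyoplast, and 3–5 minutes of contact.

Even mouse results are inconsistent between laboratories, and cattle oocytes may activate less readily. Estimate A by staining tubulin and DNA before injection, and measure F for both orders.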